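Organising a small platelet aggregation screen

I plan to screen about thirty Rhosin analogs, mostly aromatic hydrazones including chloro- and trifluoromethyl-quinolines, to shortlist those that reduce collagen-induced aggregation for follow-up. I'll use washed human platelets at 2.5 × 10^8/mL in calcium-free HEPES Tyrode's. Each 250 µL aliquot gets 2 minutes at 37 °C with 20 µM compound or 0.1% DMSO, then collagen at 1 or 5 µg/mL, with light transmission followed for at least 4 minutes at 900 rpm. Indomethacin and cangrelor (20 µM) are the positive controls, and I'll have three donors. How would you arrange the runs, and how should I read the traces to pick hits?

Washed platelets lose responsiveness over a few hours, so drift could make late compounds look active, particularly at low collagen without added calcium. Bracketing with vehicle controls handles this.

Lipophilic quinolines could also damage membranes. However, a false hit would require disabling much of the suspension within two minutes at 20 µM, which is possible for an occasional analog but unlikely across the series. Substantial lysis would also raise transmission before collagen, so record the preincubation.

Finish each preparation within about three hours, shuffle compound order between donors, and run DMSO every four to six tests, with indomethacin and cangrelor early and late. Screen at 1 µg/mL collagen if vehicle responds robustly, then challenge the actives at 5 µg/mL, where both positive controls may inhibit only partly. Compare maximal aggregation, slope and lag with neighbouring vehicle traces, extending any delayed traces to about six minutes. Shortlist compounds giving roughly 50% inhibition or more in all three donors with a stable pre-collagen baseline, ranking highest those still active at 5 µg/mL. Preserved shape change is reassuring, though genuine inhibitors can suppress it. Dose–response curves and an LDH release check can follow on the shortlist.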